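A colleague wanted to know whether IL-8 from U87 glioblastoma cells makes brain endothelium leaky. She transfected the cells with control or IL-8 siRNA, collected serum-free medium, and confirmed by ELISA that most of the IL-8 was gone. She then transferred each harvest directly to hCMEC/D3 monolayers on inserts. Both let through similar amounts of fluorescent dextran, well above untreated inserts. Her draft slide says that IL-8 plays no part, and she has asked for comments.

The slide could be dismissing a real contributor. Glioblastoma medium may contain far more stimulus than the barrier needs to respond fully. The remaining IL-8, helped by VEGF and Gro-α, could then open it as much as control medium does. Saturation is a likely explanation, though unproven here, and she can check it as follows.

1. Extend the ELISA confirmation to several independent siRNAs.
2. Run the missing dose series, which is the most important repair. Test control medium at full strength, 1:5, 1:20, 1:50 and 1:100, going further until leakage declines. Include knockdown medium if there is enough.
3. Select a dilution where control leakage has just left its plateau but remains well above untreated inserts. Fix it before the independent replicates, and choose separately for any other readout.
4. Prepare both media at that same dilution. A sensible first try is 1:20, although cell density, volume and conditioning time will shift it. Mix 50 µL with 950 µL serum-free medium per well of a 12-well plate, scaling for inserts. Warm the mixture and use it to replace all the starvation medium.
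5. Read passage of 40 kDa FITC-dextran, at 1 mg/mL, after about an hour of treatment. Avoid long preincubation, because VE-cadherin can disperse within 5–15 minutes and largely recover by 30. For phospho-ERK, lyse at 5 minutes and expect only a partial reduction.
6. Check that recombinant IL-8, added back to the level in diluted control medium, restores leakage. Compare with a neutralising antibody and with CXCR2 blockade using 200 nM SB225002 applied 45 minutes beforehand. Stronger inhibition by the blocker would suggest residual IL-8 or another CXCR2 ligand.

The revised slide should show both the undiluted and diluted comparisons. If a difference emerges, IL-8 contributes at that dose, while its necessity in a tumour remains untested.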